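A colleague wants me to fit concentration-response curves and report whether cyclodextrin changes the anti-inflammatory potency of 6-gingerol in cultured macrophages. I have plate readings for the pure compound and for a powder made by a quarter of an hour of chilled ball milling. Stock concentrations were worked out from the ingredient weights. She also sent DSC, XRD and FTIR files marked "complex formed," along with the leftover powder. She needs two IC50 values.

These curves come from diluting a weighed powder, so every concentration inherits the assumption that all the gingerol survived milling. Gingerol is low-melting and heat-sensitive, and collisions generate heat even in chilled equipment. Her files cannot settle this, because damaged powder can also look complexed.

Before fitting, I will assay replicate extracts for intact gingerol by HPLC, with unmilled ingredients as my extraction check. Recovery equals measured content divided by recipe content, on the same moisture basis. If it is low, I will try longer extraction and ask for mill rinses. Then I will multiply each of the powder's concentrations by the confirmed recovery.

Lipoic acid can come through such treatment only about 60% intact. A similar loss here would inflate the IC50 about 1.7-fold, although I have no evidence that the figure transfers.

Rescaling cannot rescue a badly depleted batch, because gingerol's breakdown products may be active themselves. In that case I will request freeze-dried or spray-dried material, verify its content, and have the plates repeated.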